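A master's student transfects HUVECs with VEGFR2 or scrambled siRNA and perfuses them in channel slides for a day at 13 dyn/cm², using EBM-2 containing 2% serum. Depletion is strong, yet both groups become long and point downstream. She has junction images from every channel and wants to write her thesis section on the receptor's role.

**May she write that VEGFR2 is unnecessary for these shape changes?**

She may say so only for her medium. Losing VEGFR2 spares HUVEC alignment and elongation in low-serum EBM-2 but suppresses both in M199, whether or not growth supplements are present. This difference is unexplained and not widely replicated, so she should check it directly.

**Would a phosphorylation blot or added VEGF resolve the matter?**

Neither would. Flow phosphorylates VEGFR2 in EBM-2 anyway, and activation does not prove necessity. Added VEGF cannot be assumed to restore the requirement.

**What should she run next?**

She should shear scrambled and knockdown cells from matched donors in both bases, each with 2% serum, at 15 dyn/cm² for 24 hours, changing medium four hours beforehand. Tie-2 knockdown, which impairs both responses in either base, provides a positive control. From over 500 outlines across at least five fields per channel, she should obtain axis ratios and parallel and perpendicular fractions, then test the medium-by-knockdown interaction on the channel summaries.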